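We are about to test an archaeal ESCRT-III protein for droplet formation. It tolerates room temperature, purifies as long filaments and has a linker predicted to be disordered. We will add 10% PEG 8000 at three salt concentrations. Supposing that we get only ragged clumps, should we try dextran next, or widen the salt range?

Both options would leave the protein polymerised at the start, and I would change that first. A polymer can hold otherwise loose segments in fixed positions, probably denying them the transient contacts that condensation needs. Crowding then merely sticks polymers together.

This is only a suspicion for your filaments and linker, but if it is right, every new condition could repeat the same false negative.

Try depolymerising before you crowd. Follow a urea titration by light scattering and circular dichroism, and take the lowest concentration that removes filaments while preserving the core. A barrel-forming bacterial relative needs about 3 M, but yours may differ, or may unfold first and rule this out. Premix with urea, then add PEG and salt containing enough to maintain your chosen level. If spheres appear, test an assembly-defective mutant without urea, which should condense too if filament formation was the obstacle.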